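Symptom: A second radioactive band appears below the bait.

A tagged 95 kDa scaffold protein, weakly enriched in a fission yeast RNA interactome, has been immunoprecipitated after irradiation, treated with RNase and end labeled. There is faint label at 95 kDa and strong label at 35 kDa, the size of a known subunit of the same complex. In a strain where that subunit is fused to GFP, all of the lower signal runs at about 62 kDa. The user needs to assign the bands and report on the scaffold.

Likely cause: The small subunit co-purifies and carries its own crosslinked RNA.

Unexpected bands can belong to the bait itself, either as a minor form that binds RNA well or as a fragment generated in the lysate. That possibility arises when off-size label coincides with a species bearing the bait's tag, and it calls for separate scoring and cleavage tests. In this case, adding GFP to another protein moves the whole band by the mass of GFP. A piece of the scaffold would have stayed at 35 kDa. The usual assignment to a partner is therefore correct.

Action:

1. Confirm the routine controls. The label at 95 kDa should be missing without UV and in the untagged strain, and a known binder should be labeled. Check that the washes contained 1 M NaCl, bearing in mind that tight complexes can survive them.

2. Probe the imaged membrane for the scaffold's tag and confirm that the upper radioactive band lies on the full-length protein. Using one membrane avoids alignment errors between gels.

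3. Subtract local background from the radioactivity at 95 kDa and divide by the tag signal at that position, taken from an exposure that is not saturated.

4. Leave the lower band out of this calculation. Including it would inflate the scaffold's value with RNA attached to a different protein.

5. Present both strains side by side, and annotate the lower band as the small subunit. Its identity is settled, so it needs no protease time course or retagging of the scaffold.

6. If the controls hold, report that the scaffold crosslinks to RNA at its expected size and recovers an RNA-binding partner. Avoid ranking their affinities by brightness, which also depends on how efficiently each is crosslinked and labeled.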